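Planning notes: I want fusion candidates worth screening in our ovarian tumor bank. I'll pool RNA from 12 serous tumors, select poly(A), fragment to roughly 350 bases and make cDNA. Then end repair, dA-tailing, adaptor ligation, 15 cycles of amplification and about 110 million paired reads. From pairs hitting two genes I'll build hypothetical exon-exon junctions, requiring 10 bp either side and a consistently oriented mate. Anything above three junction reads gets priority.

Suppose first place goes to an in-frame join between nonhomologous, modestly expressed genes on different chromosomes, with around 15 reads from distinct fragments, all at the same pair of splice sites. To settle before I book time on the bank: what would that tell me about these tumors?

Let's follow one junction from tumor to count. Pooling dilutes a transcript private to one tumor roughly twelvefold and erases its origin. Poly(A) selection leaves behind nonadenylated RNA and the 5′ ends of broken messages, and fragmentation leaves only some pieces with the join within reading distance. Those steps lose evidence without inventing it, so 15 reads is respectable.

Where could we create a join? Reverse transcriptase can switch templates, cDNAs can ligate together, and incomplete PCR products can prime on each other. But switching favors shared sequence and abundant transcripts, and we have neither. Ligation, already suppressed by dA-tailing, joins arbitrary ends. One accident might land on two exon boundaries, but amplification would only give us copies of that fragment. We would need about 15 independent accidents at the same bases, which is very unlikely.

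Could alignment invent it? Ten bases is a short anchor, and our reference offers only exon-exon joins. However, staggered fragments should give many longer anchors, the mates agree, and the genes are nonhomologous. A quick genome-wide realignment should dispose of any overlooked source.

At the final count, we cannot distinguish one tumor contributing 15 fragments from several contributing a few each.

So we most likely have a real, spliced fusion transcript in at least one of the 12 specimens, plausibly from a translocation, and it is worth screening. We have not established recurrence, tumor specificity, a DNA rearrangement or function. We should run junction RT-PCR and Sanger sequencing on the 12 individual RNAs, then take a positive one to the bank as our control.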